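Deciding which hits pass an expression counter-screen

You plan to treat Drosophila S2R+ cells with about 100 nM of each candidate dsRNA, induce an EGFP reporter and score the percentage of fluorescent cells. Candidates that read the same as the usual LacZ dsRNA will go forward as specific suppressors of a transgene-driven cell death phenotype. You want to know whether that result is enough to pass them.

Test the LacZ dsRNA against untreated cells and an independent control before passing anything, unless it is already validated in this assay. Under these conditions a non-targeting dsRNA can reduce reporter expression. A candidate that equals a depressed control is just as depressed, and may rescue cells only because they make less of the lethal product.

Procedure

1. Choose an unrelated dsRNA with no predicted 19-nucleotide matches to fly transcripts, and prepare it exactly as you prepare LacZ.
2. Decide how much loss of expression you can tolerate.
3. Put untreated, buffer-only, LacZ and unrelated-dsRNA wells on one plate. Use the screening dose and induce all wells identically.
4. Record percent positive and fluorescence per cell in three independent runs.

Acting on the result

If both dsRNAs match untreated wells comfortably within your tolerance, continue with LacZ.

If both are down by a similar amount, keep a baseline that receives the same dose as the candidates, and try less dsRNA. Review handling if the buffer-only wells are down too. Do not simply rescale to untreated cells, since real hits could then fail for a loss that any dsRNA would produce.

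If LacZ alone is down, the trouble lies with that reagent. It might be silencing a host gene through a short sequence match, but this plate cannot establish the mechanism. Replacement followed by retesting is a remedy in actual use, though no side-by-side test has shown that it eliminates the bias. Adopt the unrelated dsRNA that passed, and put every retained candidate through the EGFP and cell death assays again. Advance those that preserve expression and still protect the cells.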